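Anyone used to gene delivery in mice would assume that a small fraction of the normal dose is gentle. When the aim is a few brain vessel lesions in newborns, it can produce dozens and shorten life. Normal doses are designed for widespread delivery, while each lesion needs only a rare event.

Bacterial geneticists can be caught similarly. A concentration of diamide, an oxidant, that only stalls a liquid culture may allow no colonies on plates, probably because dispersed cells cannot deplete it. In each case, a cautious adjustment stays too close to a number meant for different circumstances.

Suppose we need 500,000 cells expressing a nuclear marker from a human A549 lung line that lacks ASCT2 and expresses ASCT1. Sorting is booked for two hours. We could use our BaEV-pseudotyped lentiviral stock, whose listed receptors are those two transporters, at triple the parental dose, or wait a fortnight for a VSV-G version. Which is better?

Tripling is another small adjustment to an inherited number, and assumes that the new case is nearly the old one. Parental cells supply the customary dose, and their ASCT2 is the circumstance that no longer holds. Unlike the examples above, this dose will probably fall short, wasting the sort, and the gap may be too wide to close by dosing.

Human ASCT1 supports strong BaEV-driven fusion but very little vector entry. In HEK293T cells, it leaves an effective titre at least a thousandfold below nominal, and we should suspect the same in A549.

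1. Choose VSV-G, which needs neither transporter.
2. If BaEV becomes essential, pilot several doses on this clone, with parental and double-knockout controls.
3. Count about 100 positives and subtract background.
4. Divide 500,000 by the positive fraction and the recovery. At 0.1% and 50%, you would have to sort a billion cells.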